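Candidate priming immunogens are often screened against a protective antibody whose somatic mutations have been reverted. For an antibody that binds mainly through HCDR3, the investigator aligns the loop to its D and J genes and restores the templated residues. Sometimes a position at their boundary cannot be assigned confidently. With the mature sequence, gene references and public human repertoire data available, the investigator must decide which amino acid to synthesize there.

Use the residue that unexposed people most often carry in that junction. Each junction arises through its own trimming and nucleotide addition, so a boundary position has a distribution of residues. The donor's ancestor is one draw from it, whereas a vaccine meets the whole distribution, whose peak may match neither the mature antibody nor D. Therefore, search several unexposed repertoires for the same D-J pattern with that position free. Count clonotypes once per donor and select the largest share. Because validation is limited, check that the winner survives removing each donor.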